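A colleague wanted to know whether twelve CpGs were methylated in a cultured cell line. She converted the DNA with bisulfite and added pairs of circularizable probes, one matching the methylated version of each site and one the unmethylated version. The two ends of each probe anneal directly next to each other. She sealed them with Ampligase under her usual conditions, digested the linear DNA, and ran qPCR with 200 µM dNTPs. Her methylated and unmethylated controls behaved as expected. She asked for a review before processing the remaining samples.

When a polymerase must fill a gap before a probe can close, correct circles compete with empty and chimeric products, so faster synthesis need not improve capture. This matters when Stoffel fragment and Ampligase work across about 100 nucleotides of bisulfite-converted DNA. There, more dNTP can mean fewer inserts, and a sensible start is 5–50 nM for 16 hours near 50 °C. Results differ between laboratories, so that choice needs a sequenced pilot scored for insert fraction and target coverage.

Her probe ends, however, sit directly next to each other. Ligase alone closes them, so there is no fill reaction to tune, and a circle without an insert is the intended product. The dNTPs enter only at qPCR, after the circles have formed. Their concentration is normal for amplification, and lowering it to nanomolar levels would starve the PCR.

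She should process the remaining samples as planned. She should keep both methylation controls and a no-ligase control in each run, and compare the two probe signals at each site against her standards.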